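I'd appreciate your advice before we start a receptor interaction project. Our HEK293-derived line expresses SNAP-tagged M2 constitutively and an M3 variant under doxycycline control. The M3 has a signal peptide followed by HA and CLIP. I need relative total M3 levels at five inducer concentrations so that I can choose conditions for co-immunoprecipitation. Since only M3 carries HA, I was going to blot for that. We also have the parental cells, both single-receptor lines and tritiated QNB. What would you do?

Blotting for the unique HA tag is the usual choice, but it can miss most of this receptor. Even after denaturation, anti-HA may recognize only immature M3 and skip the abundant N-glycosylated form. The signal still responds convincingly to doxycycline, so nothing looks wrong. Base your measurement on anti-SNAP/CLIP and add the two M3 forms together.

1. Set up your five doses, an uninduced dish, parental cells and both single-receptor lines. Induce extra dishes, including the M3-only line, with about 6 µM tunicamycin present from start to finish.
2. Make lysates in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Spin out debris, heat at 60–65 °C in reducing sample buffer, and load a 4–12% Bis-Tris gel. Do not boil.
3. Develop one blot with a CLIP-reactive anti-SNAP antiserum and a duplicate with anti-HA. The evidence for HA failure is qualitative and covers a single construct and reagent, so yours may work, but it must reproduce the antiserum's M3 pattern.
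4. Make assignments on the antiserum blot. Expect mature M3 near 110 kDa, replaced by a faster band under tunicamycin. Parental cells should have neither.
5. Locate SNAP-M2, which the antiserum also detects, near 80 kDa. Use the single-receptor lanes to check that it is separate from both M3 bands, and improve the separation before quantifying if they overlap.
6. From background-corrected intensities, take total M3 as (mature + immature) / loading signal. Track mature / (mature + immature) to see whether stronger induction alters processing.
7. Compare the trend with near-saturating QNB binding to membranes, remembering that this counts binding-competent M2 as well as M3. A cell-impermeant CLIP substrate will give you surface M3 separately.

Carry the same caution into the co-immunoprecipitations. If you probe them with anti-HA, you may learn only about complexes containing immature M3.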